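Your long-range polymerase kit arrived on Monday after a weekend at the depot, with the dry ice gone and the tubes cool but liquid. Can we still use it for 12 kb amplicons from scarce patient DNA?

It is probably fine, since polymerases in glycerol storage buffer usually tolerate a few cool days, but test it before using patient DNA. Long amplicons are the first to suffer from any loss of activity.

1. Put the kit at -20 °C now. The enzyme normally stays liquid at that temperature. Before use, thaw and mix the buffer thoroughly to dissolve any precipitate.
2. Photograph the packaging and send technical support the order and lot numbers today, requesting a replacement so that a failed test costs you little time.
3. Run your actual 12 kb assay in duplicate on intact control DNA, at your planned patient input and at about a fifth of it. Include a no-template control, a 1 to 2 kb amplicon and, if available, a properly stored kit alongside.
4. Check the products on a 0.7% agarose gel. A strong, clean 12 kb band at both inputs means you can go ahead, starting with your most plentiful sample.

If only the short product works, or the older kit clearly does better, try fresh dNTPs once and otherwise wait for the replacement. If both kits fail, suspect the template, primers or cycling conditions. Avoid rescuing a weak reaction with extra cycles, which encourages artifacts.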